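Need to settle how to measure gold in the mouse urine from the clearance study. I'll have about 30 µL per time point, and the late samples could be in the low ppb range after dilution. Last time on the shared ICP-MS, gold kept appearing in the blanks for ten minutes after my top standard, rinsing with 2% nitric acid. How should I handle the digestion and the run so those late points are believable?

Digest in aqua regia, then keep HCl and thiourea in every solution. Your carryover is typical of gold, which sticks to the tubing and spray chamber in nitric acid alone.

1. Put 20 µL of well-mixed urine in a PFA vial with 75 µL HCl and 25 µL nitric acid, both concentrated and trace metal grade. Leave it loosely capped in the hood for 30 minutes, then heat at 70 °C for two hours.

2. Cool, add 1 mL water, and make up to 2 mL by weight with fresh 1% thiourea in 1% HCl. Add the water first because aqua regia attacks thiourea. This 100-fold dilution should be fine, but a low-flow nebulizer would let you halve the reagent and final volumes.

3. Prepare standards from 0.02 to 5 ppb in the same matrix, ideally with digested control urine. Dilute early samples into that range, since a low top standard prevents much of the memory. Measure mass 197 with iridium or bismuth as the internal standard.

4. Rinse for two to three minutes with 0.5% thiourea in 2% HCl. Clear this with the facility manager, and use cysteine if thiourea is unwelcome.

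5. Run blanks and standards, confirm washout, then run predose urine and samples from latest to earliest. Bracket the late points with blanks and repeat a low standard every ten samples.

6. Include at least seven digestion blanks, plus control urine spiked with your actual clusters near the late concentrations. Aim for 85 to 115% recovery, and set the quantification limit at ten times the blank standard deviation.

Before committing samples, run the top standard followed by several blanks. You want the background below about a tenth of your lowest sample. If it lingers, fit your own uptake and pump tubing and ask for a cleaned spray chamber and cones. Failing that, run the late samples in a separate session with only low standards.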